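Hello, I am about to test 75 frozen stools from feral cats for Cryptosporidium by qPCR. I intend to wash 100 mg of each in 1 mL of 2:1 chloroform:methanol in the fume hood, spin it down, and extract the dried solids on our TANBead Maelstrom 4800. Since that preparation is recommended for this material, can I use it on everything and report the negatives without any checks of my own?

Each Ct reflects parasite DNA and whatever inhibitors survive extraction. Your wash typically removes three to four cycles of a roughly six-cycle delay and preserves positives, but nearly half of strongly inhibited samples remain so. You still need checks.

Spike about ten negative direct extracts and water equally with target. If extracts lag by over three cycles, compare washed and unwashed aliquots, including frozen known positives left unspiked to reveal DNA loss. Adopt the wash if the lag shrinks and every positive amplifies at least as early. Then keep spiking negatives, and dilute or repurify strongly delayed ones, retaining the undiluted result.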